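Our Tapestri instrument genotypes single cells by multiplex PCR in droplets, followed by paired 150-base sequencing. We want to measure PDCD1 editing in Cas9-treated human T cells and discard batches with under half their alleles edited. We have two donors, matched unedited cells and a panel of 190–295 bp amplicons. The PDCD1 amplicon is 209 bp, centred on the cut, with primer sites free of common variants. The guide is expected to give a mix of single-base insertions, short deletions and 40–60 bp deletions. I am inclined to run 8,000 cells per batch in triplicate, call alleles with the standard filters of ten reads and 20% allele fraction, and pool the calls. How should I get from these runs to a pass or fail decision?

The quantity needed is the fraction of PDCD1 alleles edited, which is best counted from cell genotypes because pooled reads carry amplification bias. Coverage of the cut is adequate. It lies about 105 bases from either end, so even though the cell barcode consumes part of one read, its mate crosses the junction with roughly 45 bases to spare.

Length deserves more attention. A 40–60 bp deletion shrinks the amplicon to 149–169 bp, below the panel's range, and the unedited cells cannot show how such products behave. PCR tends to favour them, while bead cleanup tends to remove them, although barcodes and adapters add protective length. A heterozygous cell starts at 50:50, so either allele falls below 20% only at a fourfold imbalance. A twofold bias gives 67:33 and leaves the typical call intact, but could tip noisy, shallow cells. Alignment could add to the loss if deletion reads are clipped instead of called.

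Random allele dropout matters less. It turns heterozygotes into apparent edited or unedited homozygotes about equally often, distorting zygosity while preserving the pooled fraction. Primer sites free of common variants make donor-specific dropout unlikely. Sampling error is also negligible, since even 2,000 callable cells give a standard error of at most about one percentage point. A length bias, however, would repeat in every replicate, so how far could it move the answer? Nothing in the design limits it to twofold. Suppose 65% of alleles are edited and a third of those carry long deletions. If these are scored as unedited, the batch reads about 43%, an apparently clear failure with tight triplicates. Inspecting called heterozygotes could mislead, because the worst affected cells would no longer be called heterozygous.

The competing effects of PCR and cleanup leave the direction beyond deduction. It has been found experimentally that deletions over about 40 bp can be substantially undercounted in short amplicons, although the evidence is thin and the cause unsettled.

Before discarding anything, sequence bulk DNA from the same edited population for each donor and compare indel-length distributions with the single-cell calls. If long deletions are recovered, pool each batch's triplicates and pass it when at least half its called alleles are edited. If they are depleted, decide from the bulk assay. The size of any loss here is uncertain, but it could fail good batches.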